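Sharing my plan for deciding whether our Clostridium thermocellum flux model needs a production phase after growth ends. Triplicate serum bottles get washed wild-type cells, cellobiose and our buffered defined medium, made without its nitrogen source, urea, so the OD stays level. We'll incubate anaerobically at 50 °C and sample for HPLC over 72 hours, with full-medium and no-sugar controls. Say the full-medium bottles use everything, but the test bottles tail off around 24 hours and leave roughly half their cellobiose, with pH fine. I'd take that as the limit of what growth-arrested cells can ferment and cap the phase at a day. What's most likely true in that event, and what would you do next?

A stall with sugar left could be the limit of arrested cells, but it could also come from how you arrested them. Acid is excluded by your pH. Hydrogen or ethanol inhibition seems unlikely, since the full-medium bottles ferment twice as much in the same vessels. A level OD argues against wholesale lysis, although it says little about whether the enzymes are working.

So what else leaves with the urea? It supplies ammonium, and that matters for this organism's unusual glycolysis. C. thermocellum lacks pyruvate kinase and gets from PEP to pyruvate through pyruvate phosphate dikinase or the malate shunt. Both the dikinase and the shunt's malic enzyme are strongly activated by ammonium. As washed cells assimilate what remains, both routes could slow together, even in cells otherwise able to ferment for days. Your full-medium control restores growth and ammonium at once, so it cannot separate those explanations.

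That calls for restoring ammonium while growth stays blocked. At the stall, I'd give replicate bottles chloramphenicol at a dose you've confirmed holds OD level in full medium, then add ammonium chloride at around 10 to 20 mM to half and matched sodium chloride to the rest. Follow fermentation products as well as cellobiose, closely at first and then out to 72 hours. A prompt restart with ammonium alone, without new protein synthesis, would point to existing enzymes lacking their activator. No restart would make a lasting loss of capacity more credible, though only for nitrogen starvation.

I think the likeliest reading is that ammonium depletion has throttled glycolysis. I'm confident about the enzyme activation and moderately confident that it would explain your stall. Hold off on the one-day cap and run the ammonium rescue first.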